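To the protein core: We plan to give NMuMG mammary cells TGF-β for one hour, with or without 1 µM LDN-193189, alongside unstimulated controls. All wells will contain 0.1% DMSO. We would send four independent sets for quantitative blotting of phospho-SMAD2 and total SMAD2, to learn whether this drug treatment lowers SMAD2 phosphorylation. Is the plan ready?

Solvent effects are the usual worry, but your DMSO is matched throughout.

The design does resemble those in which something supposedly switched off keeps working, as when a light-activated RNA editor edits in the dark because its enzyme never stops. That misleads when the conclusion requires the activity to be gone. Here, LDN-193189 abolishes BMP-induced SMAD1/5 phosphorylation but only reduces the TGF-β-induced signal, possibly because inhibited ACVR1 still presents SMAD1/5 to TGFBR1. A study of SMAD1/5 dependence would therefore need 0.125–0.25 µM SB-431542 as well.

You, however, are asking what this treatment does to SMAD2. Some phospho-SMAD1/5 will remain, but your answer holds whatever its amount. Go ahead with LDN-193189 alone. Send the four sets, and we will normalize phospho-SMAD2 to total SMAD2, subtract the unstimulated value, and compare drug with vehicle within each set.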